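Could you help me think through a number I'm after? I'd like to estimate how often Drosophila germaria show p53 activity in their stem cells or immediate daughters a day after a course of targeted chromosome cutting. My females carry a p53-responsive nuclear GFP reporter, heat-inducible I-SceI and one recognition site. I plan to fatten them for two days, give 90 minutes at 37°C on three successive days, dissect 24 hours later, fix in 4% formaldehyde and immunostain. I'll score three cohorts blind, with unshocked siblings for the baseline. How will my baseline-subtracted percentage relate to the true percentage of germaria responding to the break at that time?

Heat-induced I-SceI cutting relies on cells that mount a heat-shock response, survive it and have an accessible site. It is well established in the fly germline, and germarial cells meet those requirements. Your reporter also needs a quiet background. Meiotic breaks activate p53 in region 2, but the stem cells and cystoblasts at the tip are normally mostly negative, so scoring by position separates them.

Your unshocked siblings won't capture activation by heat or off-target cutting. To matter, either would have to light up a sizeable fraction of tips. That seems unlikely, because 90 minutes at 37°C is a routine, tolerated treatment, you allow a day's recovery, and the 18-base-pair recognition sequence makes stray cuts rare compared with cuts at the real site. Shocked flies lacking the site would confirm this cheaply. GFP also outlasts p53 activity, so a positive means current or recent activity, which suits a readout after a three-day course.

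Your baseline-subtracted percentage should therefore be a good approximation of the true percentage responding. Subtraction slightly undercounts, because some responders would have been positive anyway. For example, 40% against a 5% baseline gives 35%, versus about 37% after dividing by the 95% initially negative.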